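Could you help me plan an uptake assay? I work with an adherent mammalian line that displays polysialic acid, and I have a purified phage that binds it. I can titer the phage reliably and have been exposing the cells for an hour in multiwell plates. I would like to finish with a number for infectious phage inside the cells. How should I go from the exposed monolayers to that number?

Put your effort into clearing the cell surface, since anything infectious left there will be scored as uptake. I would skip the customary acid rinse, which may hurt your cells yet leave phage behind. Proteases are only partly effective too. You can instead coax the phage off with an excess of its own receptor.

1. Rinse the wells twice with medium.
2. Give them three successive five-minute soaks in fresh medium with 1 mg/mL polysialic acid, sold as colominic acid sodium salt, at 37 °C in 5% CO₂.
3. Remove displaced phage with five PBS washes, then collect the cells and wash twice more.
4. Lyse one set, and carry a matching set through everything except lysis. Do this in every assay.
5. Titer both, and deduct the unlysed value from the lysed value.

The deduction should be minor. Otherwise, increase the soaks or the concentration. Support for this comes from a single phage–cell pairing, so test yours by loading at 4 °C, which should leave only background after stripping. Be wary of shortening the exposure much, because entry can continue during the fifteen warm minutes.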